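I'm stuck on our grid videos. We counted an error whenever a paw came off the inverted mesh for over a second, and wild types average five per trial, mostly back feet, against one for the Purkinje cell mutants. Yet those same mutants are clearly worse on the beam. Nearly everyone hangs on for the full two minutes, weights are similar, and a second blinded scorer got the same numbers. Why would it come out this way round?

Most likely you are counting a sign of good function as an error. Wild types explore while upside down and often hang by their forepaws, probably because they can afford to give up support, whereas ataxic mice tend to clamp on and pause. A second scorer would agree because they applied the same rule.

To check, take about five videos per genotype and count steps, squares crossed and time spent moving. If wild types release their back feet and carry on climbing while mutants stay put, rescore blind. Count hindlimb releases separately, provisionally reading more as better, and tally forelimb releases without assuming a direction. Count and total immobile spells, reading more as worse. These are brief, so try a one-second minimum. Keep errors for failed placements, where a paw misses or slips off the wire, and express these per step, separately for front and back feet, unless steps are too few. Go frame by frame, since your one-second threshold may miss quick slips and regrabs.

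These scores aren't well established and can also reflect fatigue or reduced exploration, so compare them with beam slips using Spearman correlations within each genotype. If releases go with more slips or early falls, reconsider them as failures.

None of this contradicts the beam. Hanging for two minutes argues against gross weakness but says little about coordination. Keep the beam as your main measure, and if the grid stays unclear, add a horizontal ladder, where every mouse must cross the same distance. Film it from the side with a mirror underneath to see all four paws.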